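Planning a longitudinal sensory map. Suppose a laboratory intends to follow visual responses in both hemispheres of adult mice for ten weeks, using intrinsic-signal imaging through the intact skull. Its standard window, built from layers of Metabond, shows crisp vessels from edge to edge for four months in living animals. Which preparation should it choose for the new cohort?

Permanent blind patches arise when cyanoacrylate or Metabond-like methacrylate is coverslipped as a single wet layer. The default remedy is NOA61 optical adhesive, cleared of bubbles and then UV-cured, which leaves fewer patches and shows more vessels. Outcomes vary among laboratories, so anyone switching should compare it with their own method.

Here, however, the layered windows already remain uniformly clear in live mice for longer than the experiment requires. NOA61 has not been shown to improve on such windows. The laboratory should keep its Metabond preparation.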